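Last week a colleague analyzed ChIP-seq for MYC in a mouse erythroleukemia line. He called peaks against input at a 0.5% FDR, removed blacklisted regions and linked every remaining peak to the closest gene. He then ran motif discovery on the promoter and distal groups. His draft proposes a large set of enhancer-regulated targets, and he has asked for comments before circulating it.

The enhancer claim rests on distal peaks that were never checked for accessibility, although MYC binds chromatin that is already open. Even at this threshold, closed regions can supply a quarter or more of a peak list. Such calls are concentrated away from promoters and usually fail independent ChIP-qPCR, so they would inflate exactly the category he emphasizes.

He should obtain DNase-sensitive regions from this line or closely related erythroid cells, trim each peak to its most enriched 250 bp, and accept only direct overlaps. He should report promoter and distal losses separately, then redo the gene assignments and both motif searches.

Because support for discarding closed peaks is still narrow, he should test the decision. He can sample 10 to 15 regions at random from each of three groups: accepted peaks, rejected peaks and accessible sites with no peak. In two new ChIPs, only the first group should commonly show input-normalized signal at least twice the mean of two negative loci. A few real sites among the rejects are expected, but frequent validation would call the map or filter into question.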